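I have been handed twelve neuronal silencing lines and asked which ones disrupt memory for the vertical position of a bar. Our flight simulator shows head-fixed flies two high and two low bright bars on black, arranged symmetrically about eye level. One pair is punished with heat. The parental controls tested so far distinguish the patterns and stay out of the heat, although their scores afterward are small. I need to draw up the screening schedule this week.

I can only detect lost memory if the controls have some to lose, and this layout makes me doubt that they do. On black, patterns centered at or below eye level can give almost no memory, while the same patterns somewhat higher work. Good discrimination does not reassure me, because it varies little with elevation. Neither does heat avoidance, which needs no memory. Screening now could make every line look defective.

My first job is to raise the set until the average elevation of the high and low bars is +10°, keeping their angular separation. That is the starting value for this task, whereas color would call for +20°. I will mark each edge at R × tan(elevation) above the eye, where R is the drum radius.

Next I will measure and level every head under a scaled eyepiece, holding the clamp as it sits in the simulator. In front of the fly, retinal elevation is roughly pattern elevation minus upward pitch, so just 10° of upward tilt would undo my change. A mounting difference between lines could even pass for a phenotype.

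These angles rest on young females of one wild-type strain in one apparatus, so I need a pilot in our controls. Separate groups will get average elevations of −20°, −10°, 0°, +10°, +20° and +30°. I will choose by the heat-off index, (safe time − punished time)/total time, run a Kruskal-Wallis test, and repeat the chosen setting with new flies.

If scores stay low, I will remeasure the geometry and Fourier-transform the pretraining heading histogram. Using amplitudes at each angular period, a value of 2 × A180/(A120 + A72) near one suggests no spontaneous preference. I will also low-pass training torque at 6 Hz, count spikes beyond three standard deviations from zero, and compute (punished rate − safe rate)/overall rate, which tends to peak where memory does.

The twelve lines go on the calendar once the controls remember reliably.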